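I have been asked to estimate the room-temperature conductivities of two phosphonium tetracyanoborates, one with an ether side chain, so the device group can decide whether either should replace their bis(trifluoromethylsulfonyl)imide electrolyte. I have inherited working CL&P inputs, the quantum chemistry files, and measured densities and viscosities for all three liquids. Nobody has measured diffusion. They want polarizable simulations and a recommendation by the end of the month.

The natural first move is to add Drudes on top of the inherited CHELPG charges. But conductivity depends on ion mobility, and with those charges polarizable tetracyanoborate can clump, cutting diffusion by a factor of about four to seven. I could reject a good electrolyte. Neither a healthy CL&P run nor the correct ordering of the two cations would warn me.

So I will get atomic dipole moment corrected Hirshfeld (ADCH) charges from Multiwfn, average equivalent atoms, and impose q_B + 4q_C + 4q_N = −1. These go into the topology before the Drudes do. I must also confirm that only cation–anion Lennard-Jones well depths get scaled. Scaling everything would thin the liquid and inflate mobility tenfold or more.

Support for this recipe is limited to a couple of phosphonium salts at 298 K, so I need my own checks. I will compare densities with experiment and look for anion–anion contacts that grow on polarization. Lacking diffusion data, I will check that the less viscous liquids diffuse faster. Only then will I calculate conductivities.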